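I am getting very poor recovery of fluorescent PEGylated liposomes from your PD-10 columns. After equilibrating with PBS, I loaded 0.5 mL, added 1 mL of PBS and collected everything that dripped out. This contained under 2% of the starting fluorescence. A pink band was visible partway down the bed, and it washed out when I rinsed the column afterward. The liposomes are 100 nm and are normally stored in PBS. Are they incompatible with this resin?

Your liposomes are very likely compatible, and you simply stopped collecting too early. A PD-10 has a void volume of about 2.5 mL, and only 1.5 mL had passed through, counting your sample. The pink band was still traveling down the bed, and the fact that it rinsed out argues against sticking.

Equilibrate with about 25 mL of PBS, load your 0.5 mL and let it enter the bed completely. Add 2.0 mL of PBS and let that drain into a separate tube. Then add 3.5 mL of PBS and collect 0.5 mL fractions. Most of the liposomes should appear in the first three or four, with free dye coming later. Pool the strongest early fractions, expecting roughly threefold dilution, and keep every tube until you have read them. If that is too dilute, a MiniTrap G-25 is better sized for 0.5 mL.

To calculate recovery, compare fluorescence multiplied by volume for the input and pool, with both diluted in the same detergent, such as 0.5% Triton X-100, to remove self-quenching. Around 80% or better is reasonable, less any free dye in the input. If recovery is still somewhat low, pass unlabeled liposomes through first to saturate binding sites. If you kept the rinse, your original liposomes should be in it.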